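Does a steady input guarantee a steady effect? In the marine microbe Schizochytrium, a hairpin RNA made from a steadily active promoter silences its target gene less well as the culture ages, possibly because the host lacks an amplifying enzyme. What you see early in a continuous treatment can overstate what remains later. I thought of this on reading your proposal.

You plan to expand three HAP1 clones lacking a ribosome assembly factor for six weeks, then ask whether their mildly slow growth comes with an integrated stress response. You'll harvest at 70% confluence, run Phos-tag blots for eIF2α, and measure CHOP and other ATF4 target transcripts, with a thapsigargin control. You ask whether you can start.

You are expecting a long-standing disturbance to look like a new one, and such effects often dwindle. Your deletion is the ever-present hairpin, and your markers are the silencing. The likeness stops at the pattern: your cells would probably be adapting through feedback, so there is no amplifier to supply. But you could wrongly declare the pathway off.

In K562 knockouts, low chronic activation can escape every assay you list, and thapsigargin vouches only for large responses. For HAP1 this is just my suspicion, so please test it by measuring ATF4 translation.

Transduce parents and clones, at under 50%, with a red reporter behind ATF4's two upstream open reading frames and GFP under a separate copy of the same promoter. Sort them identically, then compare red/GFP by flow on four days. Titrate ISRIB, starting around 500 nM for 24 hours. Call the response active if the ratio is reproducibly raised across clones, and both ISRIB and restoring the assembly factor return it toward parental levels.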